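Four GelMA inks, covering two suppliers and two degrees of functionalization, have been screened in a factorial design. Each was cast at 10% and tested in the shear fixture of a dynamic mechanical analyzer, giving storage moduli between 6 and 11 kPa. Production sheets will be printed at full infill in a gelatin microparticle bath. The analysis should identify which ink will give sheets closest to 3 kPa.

Most analysts would discount each cast value modestly and select the nearest. However, bath printing can lower the modulus more than tenfold, outweighing the differences among these inks. Gelatin particles probably enter the gel and melt out, whatever the infill.

We will divide by 15–20 for planning, which gives roughly 0.3–0.7 kPa and suggests that all four could miss the target. Because that factor is not established across formulations, selection will depend on testing three independent batches of released prints per ink beside matching castings, under identical analyzer conditions.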